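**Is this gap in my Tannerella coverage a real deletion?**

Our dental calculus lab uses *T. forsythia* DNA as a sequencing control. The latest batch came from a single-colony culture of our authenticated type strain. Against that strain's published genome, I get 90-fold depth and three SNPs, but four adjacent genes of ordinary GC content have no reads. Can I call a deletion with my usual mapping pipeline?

Yes. Missing genes mislead in mixed samples such as ancient calculus, where the sister species *Candidatus* Tannerella abscondita maps to *T. forsythia* and resembles a strain without prtH and forsylisin. Those samples need assembly and an average nucleotide identity check first. Your DNA comes from one colony of a verified strain, so its species is settled and your reference is correct. Run your normal structural variant caller, look for reads spanning the new junction, and confirm it by PCR from the flanks.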